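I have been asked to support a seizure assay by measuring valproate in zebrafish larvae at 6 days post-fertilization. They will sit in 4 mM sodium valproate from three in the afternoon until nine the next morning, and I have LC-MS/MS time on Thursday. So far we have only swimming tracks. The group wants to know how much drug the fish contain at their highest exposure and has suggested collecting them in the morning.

Whatever I measure will be the balance of entry and removal, and either rate can change overnight in a larva with a working liver and kidneys. The morning sample could therefore miss the highest exposure. My working expectation is about 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, at only 1–3% of the bath, or roughly 40–120 µM. Results differ between laboratories, so I need to check this in our fish.

I will collect at 5 and 30 minutes and at 1, 3, 8 and 18 hours, pooling at least six larvae per sample on each of three days. Standards in larval matrix should cover tissue levels of 4–400 µM, adjusted for extraction dilution. Each pool gets a 15-second wash in 1% bovine serum albumin. I also need a dip-and-wash control, since clinging medium could rival the signal.

If levels drop, I will check bath concentration, pH, larval health and metabolites before naming a cause. I will request seizure scores at matching times, because protection may outlast the peak.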